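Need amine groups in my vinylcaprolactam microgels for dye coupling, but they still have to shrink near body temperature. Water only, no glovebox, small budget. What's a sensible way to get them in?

I'd copolymerise about 3 mol% N-(3-aminopropyl)methacrylamide hydrochloride (APMA). That gives plenty of primary amines for labelling and usually raises the transition only a few degrees from about 32 °C.

- Dissolve 1.5 g vinylcaprolactam, 33 mg BIS crosslinker and 10 mg CTAB in 95 mL water. Bubble with nitrogen for 30 minutes while heating to 70 °C.
- Add 25 mg V-50 initiator in a little water. Persulfate can cause clumping with cationic ingredients.
- Once it turns cloudy, feed in 58 mg APMA in 5 mL water over 20 minutes to favour accessible amines. Keep the pH near 6 to 7, since vinylcaprolactam hydrolyses in acid.
- Stir under nitrogen for five hours, then dialyse for three days.

Couple your NHS ester dye in bicarbonate at pH 8.3 for two hours at room temperature in the dark, avoiding Tris and glycine. Aim to label at most a tenth of the amines, then dialyse until the washings are dye-free. An amine-free control will reveal dye that is merely adsorbed.

Check shrinkage after labelling in your working buffer, since salt and dye both shift it. If the transition is too high, halve the APMA.

Aminoethyl methacrylate hydrochloride also works if you have some, but is less stable in base. For cheaper reagents, use 5 mol% glycidyl methacrylate, then react with excess aqueous ethylenediamine and dialyse again.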